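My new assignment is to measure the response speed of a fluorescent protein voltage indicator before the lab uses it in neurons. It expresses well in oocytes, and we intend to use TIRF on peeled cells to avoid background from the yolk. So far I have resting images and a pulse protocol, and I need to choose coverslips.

Membrane sealed against glass charges slowly, so I could end up timing my chamber. Merely preventing adhesion with albumin leaves too little room for current. I need a thin, saline-soaked spacer, which large polyethylenimine provides despite being cationic. I will treat clean coverslips with the 750 kDa polymer, at about 8.6 mg/mL in saline for 30 minutes, then rinse and keep them wet. Submillisecond performance is unproven, so I will check with di-8-ANEPPS that the underside charges several times faster than the indicator responds, and verify rapid components by cut-open fluorimetry.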